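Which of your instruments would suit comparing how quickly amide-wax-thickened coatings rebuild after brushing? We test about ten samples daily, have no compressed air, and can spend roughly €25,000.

I don't sell instruments, but I'd look for a mechanical-bearing rotational rheometer with programmable shear steps and temperature control. Anton Paar's RheolabQC is a sensible first quote, with Brookfield's RSX range as a comparison. Neither needs compressed air, though you should confirm that geometry, software and temperature control together fit within €25,000.

The test you want is three-interval thixotropy. Start at 23 °C with 60 seconds at 0.1 s⁻¹, 30 seconds at 1,000 s⁻¹, then five minutes back at 0.1 s⁻¹. Compare viscosity and percentage recovery at 10, 30 and 120 seconds. Real brushing reaches higher rates, but this usually serves for ranking. Allowing for a fixed rest after loading and for cleaning, ten samples take about half a day.

The main limitation is low torque sensitivity, since freshly sheared coatings may give noisy readings. Ask each vendor to run your thinnest sample and a known good and bad pair, using one geometry throughout. Measuring recovery at 1 s⁻¹ helps if the signal is weak, and a cover limits solvent loss.

If you need oscillatory recovery, consider a used air-bearing rheometer with a small oil-free compressor and dryer. For simple pass or fail checks, a sag applicator and levelling blade may be enough, and they are worth having to check your rankings anyway.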